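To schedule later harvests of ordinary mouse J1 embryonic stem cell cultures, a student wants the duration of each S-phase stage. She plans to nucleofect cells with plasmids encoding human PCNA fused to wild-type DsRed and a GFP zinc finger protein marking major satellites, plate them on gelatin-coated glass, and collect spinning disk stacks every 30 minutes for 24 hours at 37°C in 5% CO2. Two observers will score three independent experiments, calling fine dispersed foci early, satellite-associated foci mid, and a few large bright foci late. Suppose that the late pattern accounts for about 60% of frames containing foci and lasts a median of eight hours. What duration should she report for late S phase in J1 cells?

Let's start by checking the numbers against the cell cycle. Mouse ES cells divide roughly every 12 to 16 hours, with perhaps 8 to 11 hours in S phase. The pattern of a few large foci normally occupies only the last hour or two. Eight hours would use up most of S phase, so we need to ask what else could make a few large, bright red spots.

If we draw the fusion protein, we have a strong candidate. Wild-type DsRed is an obligate tetramer with a tendency to aggregate, and PCNA forms a trimeric ring. Each DsRed tetramer can join several rings, and each ring can join several tetramers, so we can build cross-linked clumps that persist whether or not DNA is being copied. Those would be scored as late S by both observers in every experiment. The fusion may also trap normal PCNA and disturb replication, so even real foci could last abnormally long.

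We also have DsRed's slow maturation, which takes many hours to a day or more and involves a green-emitting species. That favours old, accumulated protein over faint replication foci, and can contaminate the satellite channel that we use to call mid S. It compounds the error, although aggregation is the likelier main cause. We can't correct for either by subtracting a fixed amount.

So she should report no late S duration for J1 cells from these data, and shouldn't schedule harvests around eight hours. That figure most likely reflects reporter aggregates, possibly with perturbed replication. We can check with a short EdU pulse, since real replication foci will incorporate it and aggregates will not. She should then repeat the imaging with low levels of PCNA fused to a monomeric protein such as mCherry, score cells that go on to divide, and confirm the timing by EdU pulse and chase with endogenous PCNA staining in untransfected cells.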